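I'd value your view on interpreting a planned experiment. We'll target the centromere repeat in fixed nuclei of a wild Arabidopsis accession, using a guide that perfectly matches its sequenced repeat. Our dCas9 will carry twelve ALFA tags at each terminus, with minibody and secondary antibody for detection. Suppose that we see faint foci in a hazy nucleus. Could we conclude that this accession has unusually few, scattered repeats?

People would first suspect a mismatched guide, but your sequence information rules that out.

I'd look instead at the assumption that a heavily tagged probe must be a sensitive one. Adding detection sites helps only while the probe still does its job, and a very long extension may compromise that. Weak staining then looks like a shortage of target.

Your probe carries twenty-four tags. That layout gives weak labelling and raised background even on an abundant repeat, possibly because dCas9 is impaired. The reagent alone could therefore produce your picture, and you would be attributing it to the genome.

Switch to six tags at each terminus. Under minibody and secondary detection, the nearly proportional increase in signal runs from three to twelve tags in total. Don't retreat as far as three at each terminus, which gives only about half as much, with or without short linkers. Stain your accession beside a standard one, using the same concentration of the new protein and a no-guide control. Consider a biological explanation only if the difference appears in that comparison.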